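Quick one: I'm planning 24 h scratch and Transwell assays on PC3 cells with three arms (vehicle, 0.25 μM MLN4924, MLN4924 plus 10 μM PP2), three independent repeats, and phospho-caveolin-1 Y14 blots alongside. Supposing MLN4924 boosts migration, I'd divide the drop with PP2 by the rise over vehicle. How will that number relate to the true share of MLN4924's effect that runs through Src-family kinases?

It will probably overestimate the share, and could exceed 100%. Src-family kinases support ordinary PC3 motility, so 10 μM PP2 is likely to remove baseline migration too, and your numerator counts both losses.

For illustration, take vehicle as 100, MLN4924 as 200 and the combination as 110. You'd calculate 90%. But if PP2 alone gives 55, MLN4924 still doubles migration, and its absolute gain has only fallen from 100 to 55. The phospho-caveolin blots can confirm kinase inhibition but can't separate these losses.

Add a PP2-only arm, then compare MLN4924's effect with and without PP2, deciding beforehand whether to use differences or fold changes.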